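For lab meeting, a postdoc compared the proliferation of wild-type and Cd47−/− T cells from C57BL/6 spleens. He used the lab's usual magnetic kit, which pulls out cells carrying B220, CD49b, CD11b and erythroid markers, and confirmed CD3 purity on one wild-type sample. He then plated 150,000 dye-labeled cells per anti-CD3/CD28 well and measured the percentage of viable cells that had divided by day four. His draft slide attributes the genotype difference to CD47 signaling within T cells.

The slide goes beyond the data, chiefly because he never checked what was in the knockout wells. Immature NK cells without B220, CD49b or CD11b pass through this kit, and Cd47−/− spleens are richer in them, so wild-type purity cannot stand in for knockout purity. These cells displace T cells at plating and then multiply during stimulation, more strongly in knockouts. The net bias could run either way.

In the repeat, he should take an aliquot from every mouse's preparation before dye labeling, block Fc receptors, and stain with a viability dye plus CD3, CD4, CD8 and NK1.1. Undepleted spleen will show where NK cells fall. CD122 or NKp46 is a useful extra, whereas CD49b cannot reveal cells that escaped by lacking it.

Using all live singlets as the denominator, he should tabulate CD3+ purity, both T-cell subsets, the CD3−CD4−CD8− population and its NK1.1+ portion for each genotype. Many triple-negative cells without NK1.1 would warrant a look for CD122+ precursors or other lineages.

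Each well should receive 150,000 divided by that sample's CD3+ fraction. Because this leaves the NK cells in place, unequal carryover is a reason to add anti-NK1.1 to the depletion or to sort CD4+ and CD8+ cells, handling both genotypes alike and measuring purity afterward. The added antibody will also deplete NKT cells and will miss NK1.1-negative precursors.

On day four he must stain again and assess division in CD4+ and CD8+ cells that lack NK1.1, as stimulated cells lose some surface CD3. His original readout equals (1 − f) × T + f × C, where f is the final contaminant proportion, T is the divided fraction of T cells and C is that of contaminants. Comparing it with T shows their direct contribution.

This concern rests on little published work, and the corrections are untested. Since NK cells may also influence their neighbors, he should keep his conclusion only if it holds in more highly purified cultures.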